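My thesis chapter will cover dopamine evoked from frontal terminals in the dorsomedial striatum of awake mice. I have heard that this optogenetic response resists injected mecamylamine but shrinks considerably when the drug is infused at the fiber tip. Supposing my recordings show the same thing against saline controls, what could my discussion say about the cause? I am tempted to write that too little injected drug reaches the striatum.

These measurements come from two protocols that differ in route, dose, delay and handling at once, so I cannot single out a cause. Injection does have an effect, since it more than halves visually evoked dopamine. A partial block overcome by strong stimulation is one possibility. Off-target action of the infusate is another, though less likely, as nicotinic blockade abolishes this response in slices (which lack the midbrain route).

I will write that injection probably misses a nicotinic component, call the reason unsettled, and base my argument on infusion versus saline within mice.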